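Can a neuron follow a rhythm closely and still score zero for following it? It can if it fires equally at opposite points of the cycle, as some thalamic cells do under cerebellar stimulation. The standard calculation lets the peaks cancel.

Likewise, an effective drug releasing carbon monoxide may leave a mouse's tissue levels apparently unchanged, probably because the assay also counts the plentiful gas already there. Totals can hide what happens to their parts.

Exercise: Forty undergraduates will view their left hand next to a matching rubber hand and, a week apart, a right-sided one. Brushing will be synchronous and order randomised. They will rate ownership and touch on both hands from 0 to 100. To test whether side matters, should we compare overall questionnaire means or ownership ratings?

Solution: An overall mean blends separate experiences, so any that resists the manipulation pulls the difference toward zero. Ownership is like the drug's addition, and touch is like the resident gas, diluting the signal where the neuron's second peak cancels it. Sparse evidence suggests that, with the real hand on view, double touch remains about as vivid with the wrong-sided model while ownership weakens. The mean would understate the importance of side.

Choose the ownership ratings. Phrase them without "left" or "right", so that wording alone cannot produce a difference. Subtract each student's wrong-sided rating from their matching rating, test these differences against zero, and present touch as a separate, secondary result.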